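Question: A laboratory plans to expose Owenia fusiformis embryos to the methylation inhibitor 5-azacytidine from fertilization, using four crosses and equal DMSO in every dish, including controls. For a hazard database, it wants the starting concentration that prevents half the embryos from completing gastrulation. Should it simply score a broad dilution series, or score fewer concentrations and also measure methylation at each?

Model answer: Solvent toxicity might be suspected, but equal DMSO throughout accounts for it. More interestingly, a drug characterised in mammals is being applied to a distant animal, where it may do damage without achieving its advertised effect. Indeed, 10 µM 5-azacytidine kills Owenia embryos or stops gastrulation without detectably lowering methylation. That misleads anyone who reads the defects as consequences of demethylation.

This laboratory makes no such inference. It wants a harmful concentration, and a failed embryo counts equally whatever the mechanism. No methylation result could change the database entry, whereas dropping concentrations would make it less precise.

It should take the first option. It should dilute downward from about 10 µM over several orders of magnitude, score all dishes once controls have gastrulated, and count dead embryos among the failures. It should then fit a concentration–response curve and report the midpoint with its confidence interval.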